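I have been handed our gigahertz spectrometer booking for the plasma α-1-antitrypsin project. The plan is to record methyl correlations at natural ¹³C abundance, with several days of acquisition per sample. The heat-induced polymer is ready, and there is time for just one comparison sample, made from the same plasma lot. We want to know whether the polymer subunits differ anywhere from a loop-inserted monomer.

I need a concentrated sample, so Glu-C's yield is tempting. But it cuts at P5–P4, leaving the inserted strand four residues short. Methyls near sheet A's base would move by up to 0.3 ppm, and I would blame polymerisation. My only reference must therefore be cut at P1–P1′. I will pilot bovine chymotrypsin with antitrypsin at about 1:1.5 by moles, overnight at 37 °C, then quench and isolate free cleaved protein by anion exchange. Much will be trapped as covalent complex, so I am requesting extra monomer today.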